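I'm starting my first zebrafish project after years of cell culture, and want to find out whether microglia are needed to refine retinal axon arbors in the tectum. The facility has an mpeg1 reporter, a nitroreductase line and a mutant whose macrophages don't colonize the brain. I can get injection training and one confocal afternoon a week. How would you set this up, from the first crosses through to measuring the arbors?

I'd start with mutants versus siblings, saving nitroreductase for confirmation. Cross the mutant to the mpeg1 reporter now, and learn injections during the three months the carriers need to mature.

Intercross carriers and inject one-cell embryos with isl2b:Gal4 and a contrasting UAS membrane fluorophore, around 10 to 20 pg each. Prescreen for single labeled axons, ideally in a nacre background, since PTU affects eye development.

Image the same arbors at 4 and 7 days in 1 µm steps, borrowing a second slot. Otherwise, stagger clutches to cover both ages in one afternoon. Trace length, branch number and area blind in Fiji's SNT, aiming for 15 fish per genotype across three clutches. Verify microglial absence and genotype afterward.

For confirmation, ablate with 5 to 10 mM metronidazole from day 3, including treated nitroreductase-negative siblings.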